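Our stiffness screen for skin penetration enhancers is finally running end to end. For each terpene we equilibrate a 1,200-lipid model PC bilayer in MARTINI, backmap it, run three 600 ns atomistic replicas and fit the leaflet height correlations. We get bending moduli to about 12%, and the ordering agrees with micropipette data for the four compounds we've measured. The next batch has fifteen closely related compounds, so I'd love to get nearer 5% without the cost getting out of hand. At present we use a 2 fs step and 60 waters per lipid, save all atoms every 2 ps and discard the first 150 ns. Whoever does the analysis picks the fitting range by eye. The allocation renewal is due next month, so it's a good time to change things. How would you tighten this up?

I'd fix the fitting rule and enlarge the patch to about 1,800 lipids, paying for it with a longer timestep and less water. Going from 12% to 5% by sampling alone costs nearly six times as much.

1. Automate the fit. Fit the wavevector where the leaflets decouple, qd, alongside the bending and tilt moduli, keeping q below 0.9qd. Vary the range on existing runs to see how much scatter it causes, then freeze one rule for all compounds. Bootstrap over replicas and blocks several times longer than the slowest correlation time.

2. Size the box for the atomistic model. Its leaflets can decouple at lower q than in MARTINI, so 1,200 lipids may leave barely enough points for three parameters. Your lipid and terpenes may shift qd, so check that at least four distinct q values sit comfortably inside the window.

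3. Use hydrogen mass repartitioning with a 4 fs step for nearly twice the throughput. Check area per lipid and order parameters against a 2 fs run.

4. Reduce the water to 40 to 45 per lipid. That keeps PC hydrated and removes 15 to 20% of the atoms. Compare compounds at matched membrane mole fractions.

5. Measure the equilibration time, since you currently discard a quarter of each run. If area, terpene depth and the longest undulations settle by 50 ns, keep the rest. Backmap replicas from independent frames, and watch for terpenes drifting from their MARTINI positions.

6. Save lipids and terpenes every 20 to 50 ps, without water. This mainly saves storage and analysis time.

Together, these should buy roughly 1.5 times the trajectory length for the same cost. Larger patches relax more slowly, so expect longer runs and measure the precision gain. Pilot six 1 µs replicas each of pure PC and one measured compound, then confirm the ordering with the other three. Base the renewal on that replica scatter and timing, plus about 25% contingency.

If that costs too much, try the Watson and Brown orientation spectrum on your existing trajectories. It remains usable at shorter wavelengths, so about 400 to 650 lipids usually suffice, though the result depends on how you define the directors.

Even at 5% standard error, two compounds must differ by about 14% to be distinguished with 95% confidence. I'd run three replicas of all fifteen, sample the shared control heavily, and spend the remainder on the close calls that matter.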